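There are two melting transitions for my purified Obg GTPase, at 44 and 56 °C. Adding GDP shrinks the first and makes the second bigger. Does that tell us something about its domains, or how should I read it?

It more likely reflects two populations, with nucleotide-free Obg melting at 44 °C and GDP-bound Obg at 56 °C. Obg can copurify with nucleotide, and adding GDP would move more protein into the stable form. It does have several domains, but if they melted independently, you would expect GDP mainly to shift the G domain's transition upward. That could mimic your result if it lands on top of another domain's transition, so I would check three things:

- Titrate GDP from substoichiometric levels to about 1 mM, keeping magnesium at 5 mM. With two populations, the first peak should vanish while the second grows and creeps upward. A persistent first peak suggests a separate domain or protein that cannot bind.
- Measure A260/A280 on the untreated protein. A ratio well above 0.6 suggests nucleotide or RNA, and HPLC of a denatured sample's supernatant will identify any nucleotide.
- Strip the nucleotide with EDTA and gel filtration, restore magnesium and melt again. This is the most telling test, as a single transition near 44 °C supports two populations.

If both transitions survive in confirmed nucleotide-free protein, domains become the better explanation, and melting the isolated G domain would help assign them. Avoid reading dye-based peak sizes as exact fractions, since different states can give different signals.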